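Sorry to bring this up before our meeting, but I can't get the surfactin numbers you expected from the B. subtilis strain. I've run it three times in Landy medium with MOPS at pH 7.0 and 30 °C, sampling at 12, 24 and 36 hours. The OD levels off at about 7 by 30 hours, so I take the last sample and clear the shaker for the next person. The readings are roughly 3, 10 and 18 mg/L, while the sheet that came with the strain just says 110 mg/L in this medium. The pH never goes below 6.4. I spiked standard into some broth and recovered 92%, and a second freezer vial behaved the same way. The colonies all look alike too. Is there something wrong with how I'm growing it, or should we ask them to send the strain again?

I think you're just harvesting too early, so I wouldn't request the strain again yet. Surfactin often keeps accumulating in stationary phase, and yours is still climbing at 36 hours. Your pH, spike recovery and second vial give no reason to doubt your technique.

Book the shaker for four days and run duplicate flasks under the same conditions, sampling at 36, 48, 72 and 96 hours. Keep them 10 to 20% full for aeration. Meanwhile, ask the supplier for the harvest time, flask setup and assay behind their 110 mg/L.

If it plateaus well short, match their conditions and extract a cell pellet with methanol before asking for a replacement. Bring these numbers to the meeting, as you've done the right checks.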